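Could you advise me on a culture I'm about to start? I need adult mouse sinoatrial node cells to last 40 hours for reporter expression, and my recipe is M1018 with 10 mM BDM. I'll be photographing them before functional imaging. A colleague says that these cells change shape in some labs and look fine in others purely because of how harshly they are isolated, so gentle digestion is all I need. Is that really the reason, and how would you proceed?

That explanation is possible, but it isn't settled. Labs do get different results with BDM. Isolation, culture conditions, dose or scoring might account for that, but none has been shown to.

I would plan for cells in your recipe to shorten and round up by 40 hours, much as they do with no drug. In 20 µM (S)-nitro-blebbistatin, they stay long and spindle-shaped. Here is how to see what happens in your hands.

Take three isolations and divide each among no drug, 10 mM BDM and 20 µM (S)-nitro-blebbistatin, so that all conditions share the same digestion. At 0 and 40 hours, photograph broad fields picked at random, because even BDM leaves a few handsome cells. Express elongated cells as a percentage of every cell present, measure length down the midline, and tally cells per field to detect losses.

Adopt (S)-nitro-blebbistatin if it comes out ahead. If BDM works well and matches it, keep your recipe and verify function. If all three decline, revisit your isolation, medium and doses. If time is too short for this, start with 20 µM (S)-nitro-blebbistatin and rinse it away before functional imaging.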